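Light scattering is meant to tell you how big the particles in a liquid are. Given purified gene delivery vector in ordinary buffer, it returns several times the expected diameter. The particles haven't grown. They have clumped, probably through sugars on their coats.

Neuroscientists meet the other side of this problem when they group neurons' responses to count the variables encoded. The top-scoring grouping tends to give too few, probably partly because similar groups fuse. Whatever a method cannot separate looks bigger and less numerous than it is.

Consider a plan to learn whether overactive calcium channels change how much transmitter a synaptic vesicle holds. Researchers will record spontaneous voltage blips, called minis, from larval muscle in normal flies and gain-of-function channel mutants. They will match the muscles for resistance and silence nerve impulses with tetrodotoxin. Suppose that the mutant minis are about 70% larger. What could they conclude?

They would be reading the size of an event as the size of one object, which fails whenever objects travel together. A blip could be a clump of vesicles, counted once like the fused neural groups. Ordinary vesicles would then be reported as overfilled.

Tetrodotoxin offers little protection. In such mutants it abolishes giant events, as removing calcium does, but leaves minis inflated. Indirect evidence says that the probable cause is several vesicles releasing together.

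The test is to stimulate the nerve, without tetrodotoxin, and lower calcium separately for each genotype until about 80% of stimuli release nothing. Among roughly 100 successes, the first amplitude peak estimates one vesicle's effect. A normal peak would favour group release. Only a peak that stays enlarged as calcium falls further would support a bigger response per vesicle.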